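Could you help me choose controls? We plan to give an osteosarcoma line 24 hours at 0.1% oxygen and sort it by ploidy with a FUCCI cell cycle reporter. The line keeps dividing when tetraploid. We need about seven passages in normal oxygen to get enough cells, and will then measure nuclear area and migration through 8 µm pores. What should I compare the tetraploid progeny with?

Start with the fact that you will be choosing cells by how they look immediately after a severe stress. Moving living material into common conditions doesn't necessarily reset it. Fat from a fasted rat, for example, can ignore a hormone that fat from a fed rat responds to in identical culture, probably because a signalling protein is scarce at collection.

Your chamber, like that fast, could go on shaping cells after they leave it, including the diploid siblings that make the handiest control. In one Ewing sarcoma line, such diploids start with normal nuclei, then come to resemble the tetraploids over six to ten passages, whereas never-hypoxic diploids keep their size. For osteosarcoma this is only a suspicion, but if it holds, you would underestimate the enlargement and might wrongly dismiss ploidy as irrelevant to migration.

Split your stock, expose half, and sort diploids and tetraploids from each half. Make the unexposed diploids your reference, at matching passage. Measure nuclei in all four fractions and the parental line after sorting, midway and at passage seven. Drift should appear as exposed diploids pulling away from a stable reference. Check initial purity and repeat the sort, since stray tetraploids could mimic it, and verify every fraction's DNA content at the passage that goes into the migration assay.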